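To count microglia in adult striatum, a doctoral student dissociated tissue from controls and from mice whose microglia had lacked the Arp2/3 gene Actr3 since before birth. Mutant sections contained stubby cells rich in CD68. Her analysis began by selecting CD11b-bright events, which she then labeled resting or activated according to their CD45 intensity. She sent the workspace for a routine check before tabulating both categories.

Rebuild the gates before counting. Microglia deprived of Arp2/3 during development can be reactive without leaving the CD45-low band, and some lose much of their CD11b. This workspace could miss those cells and call the remainder resting.

Start from live, single CD45-positive events negative for CD3, CD19, Ly6C and Ly6G. Display all CD11b intensities, using a fluorescence-minus-one tube to find background. If the CD45-low cells split, count both groups and report low/(low + high) per animal. Only one model supports this pattern, so check for it against Cre-only controls.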